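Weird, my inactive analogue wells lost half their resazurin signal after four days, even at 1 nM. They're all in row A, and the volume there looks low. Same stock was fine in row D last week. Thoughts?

That sounds like evaporation. Row A is on the plate edge, and four days of water loss concentrates the medium enough to slow growth. Low volume, an effect even at 1 nM and a clean result in row D all argue against the compound.

For the next plate:

- Fill the outer wells with 200 µL of sterile PBS and use only the inner 60, assuming it's a 96-well plate.
- Use 150 to 200 µL per well, top up the incubator water tray, and keep the plate away from the door and fan.
- Put analogue and vehicle side by side in the interior and, just this once, in row A too. If both drop only in row A, it's position.

The other candidate is a multichannel tip underdelivering cells or medium to that row. Check the current plate if you still have it: evaporation usually hits the corners hardest and affects other edges, whereas a bad channel leaves one row evenly low. In that case, reseat the tips and check that they draw equally. Only if the analogue also drops in interior wells would I remake the dilutions and question the stock.

Repeat this comparison rather than correcting the numbers, since topping up now won't undo the lost growth.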